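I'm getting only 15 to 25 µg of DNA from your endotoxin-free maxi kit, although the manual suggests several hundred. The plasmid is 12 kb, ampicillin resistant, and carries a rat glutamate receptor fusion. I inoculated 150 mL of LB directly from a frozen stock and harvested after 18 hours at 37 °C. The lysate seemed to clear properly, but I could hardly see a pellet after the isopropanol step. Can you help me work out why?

My best bet is that much of the culture lost the plasmid. Ampicillin is destroyed early in growth, and glutamate receptor constructs often burden E. coli, so inoculating from frozen stock and growing for 18 hours lets plasmid-free cells take over.

Streak onto a fresh plate, or retransform into NEB Stable, and pick a small colony. Grow a starter for about eight hours, pellet it, resuspend in fresh medium and dilute 1:500 into LB with 100 µg/mL carbenicillin. Grow at 30 °C in a flask five times the culture volume, harvesting as growth levels off.

Also check the origin of replication, because your yield is close to normal for a low-copy plasmid. In that case, use the manual's low-copy protocol, typically with more culture and extra lysis buffers.

The other possibility is losing the isopropanol pellet, which is glassy and easily poured away. Mark the tube, spin at 15,000 × g or more for 30 minutes at 4 °C, and keep the supernatant.

To tell these apart, miniprep 2 mL of the final culture before starting the maxi. A poor yield points to the culture or copy number, while several micrograms points to the purification, in which case run saved flow-through and eluate on a gel to locate the loss. Digest the product too, since these inserts can rearrange.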